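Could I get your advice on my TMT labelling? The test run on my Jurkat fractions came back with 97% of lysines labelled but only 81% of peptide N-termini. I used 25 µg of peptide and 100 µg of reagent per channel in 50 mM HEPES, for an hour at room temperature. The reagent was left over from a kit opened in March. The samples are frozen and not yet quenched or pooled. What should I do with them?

Relabel them with fresh reagent before quenching or pooling. They should be fully recoverable. Your ratio and time were adequate, so the likeliest cause is reagent hydrolysed since March. Low pH is next, as residual acid can overwhelm 50 mM HEPES.

1. Thaw the samples and spot a little on narrow-range pH paper. If they are below 8, adjust to about 8.5 with 200 to 500 mM HEPES. A correct pH points to the reagent.
2. Warm fresh vials to room temperature before opening, and dissolve in anhydrous acetonitrile.
3. Add 100 µg per channel, using exactly the same tag as before, and incubate for an hour. Keep acetonitrile around 20 to 30%, drying down first if the volume is getting large.
4. Quench and desalt a small test pool, freezing the rest. Search with TMT as a variable modification, aiming for about 99% of lysines and at least 95% of unblocked N-termini.
5. Once it passes, quench with 0.3% hydroxylamine for 15 minutes, then pool and desalt.

If labelling barely improves, desalt each channel separately to remove competing amines such as Tris or ammonium, then relabel in fresh buffer. If you digested in urea, also search for carbamylation, since those N-termini can't be rescued.

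Store leftover reagent as dried single-use aliquots with desiccant at −80 °C.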